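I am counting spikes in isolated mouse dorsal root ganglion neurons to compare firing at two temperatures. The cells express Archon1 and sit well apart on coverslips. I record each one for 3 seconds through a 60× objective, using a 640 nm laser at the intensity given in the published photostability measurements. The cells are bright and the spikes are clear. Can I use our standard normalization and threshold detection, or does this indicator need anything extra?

Your standard analysis is suitable. Archon1 can drift far more than its reputation suggests when weak lamp or LED light is used and fluorescence is averaged over tissue. You are recording separate cells under a strong red laser, which is the setting its published stability applies to, so expect little fading in 3 seconds. Subtract the local background, calculate (F − F0) / F0 using the resting level as F0, and count crossings of your usual noise-based threshold. Then compare firing rates between the temperatures, with one rate per cell at each temperature.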